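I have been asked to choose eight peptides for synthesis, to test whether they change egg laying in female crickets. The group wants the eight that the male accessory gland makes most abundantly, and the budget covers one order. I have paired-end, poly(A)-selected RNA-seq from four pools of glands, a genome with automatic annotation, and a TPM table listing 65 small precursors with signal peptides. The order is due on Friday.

A gene for a short secreted peptide can have most of its reads in a long 3′ untranslated region (UTR) and very few in its coding sequence (CDS). My table credits all those reads, so taking its top eight could buy us a peptide the gland barely makes. TPM's length correction won't save me, because averaging a deep UTR with a shallow CDS still gives a large number. I need to rank on coding coverage.

These libraries cover transcript bodies, so that is possible, as it would not be with 3′ tags.

First I'll align to the genome with a splice-aware aligner and check each candidate's CDS boundaries against the reads. Automatic annotation often misses or misdraws such small genes.

Next I'll count aligned bases from each precursor's start codon to its stop codon, since default exon counting would let the UTRs back in. Overlapping mates count once, multimappers count fractionally, and indistinguishable paralogues become one group. Dividing by CDS length gives depth. Counting bases avoids rewarding tiny CDSs for fragments that barely touch them.

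Within each pool, CDS-based TPM is one million times a gene's depth divided by the summed depths of all coding genes. I'll sort on the mean of the four pools.

Beside that I'll put the original TPM and the ratio of 3′ UTR depth to CDS depth. With no established cutoff, my reference is transcripts of similar length in the same library. Widespread excess would suggest degradation combined with poly(A) selection. An isolated excess would suggest something gene-specific, or faulty annotation or mapping.

Before ordering, I must look at coverage for every leader and every big mover, confirming reads over the mature peptide. Wherever UTR reads explain a disagreement, the CDS rank wins.

This correction rests on few genes, lacks benchmarking, and misses translation, processing and stability. I'll ask whether we can get mass spectrometry of the secretion before Friday.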